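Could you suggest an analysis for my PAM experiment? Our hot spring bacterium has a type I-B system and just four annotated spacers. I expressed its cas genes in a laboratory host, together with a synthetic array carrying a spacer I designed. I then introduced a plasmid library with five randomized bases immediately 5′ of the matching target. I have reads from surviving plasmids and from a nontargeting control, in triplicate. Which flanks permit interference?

An ordinary depletion analysis will do. Four native spacers would make me cautious if you were using them to search for targets, since automatic annotation of short arrays can attach part of the repeat to every spacer and displace the inferred flanks. But you designed this spacer and placed the randomized bases yourself. Their positions are known, and there is no boundary to repair.

First, locate the constant sequence on both sides of the randomized window, and keep good reads with exactly five bases between those anchors. Put them all on the strand matching the spacer.

Next, count each of the 1,024 variants in every sample. Drop those poorly covered in the control, add a small pseudocount, and divide by sample totals.

Score each variant as log2(control frequency / targeting frequency). Functional PAMs score high because their plasmids are eliminated. Rank variants that are consistently depleted across replicates, and inspect that ranking alongside a logo, which can hide dependencies between positions.

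Finally, retest a few strong, intermediate and undepleted variants as individual plasmids.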